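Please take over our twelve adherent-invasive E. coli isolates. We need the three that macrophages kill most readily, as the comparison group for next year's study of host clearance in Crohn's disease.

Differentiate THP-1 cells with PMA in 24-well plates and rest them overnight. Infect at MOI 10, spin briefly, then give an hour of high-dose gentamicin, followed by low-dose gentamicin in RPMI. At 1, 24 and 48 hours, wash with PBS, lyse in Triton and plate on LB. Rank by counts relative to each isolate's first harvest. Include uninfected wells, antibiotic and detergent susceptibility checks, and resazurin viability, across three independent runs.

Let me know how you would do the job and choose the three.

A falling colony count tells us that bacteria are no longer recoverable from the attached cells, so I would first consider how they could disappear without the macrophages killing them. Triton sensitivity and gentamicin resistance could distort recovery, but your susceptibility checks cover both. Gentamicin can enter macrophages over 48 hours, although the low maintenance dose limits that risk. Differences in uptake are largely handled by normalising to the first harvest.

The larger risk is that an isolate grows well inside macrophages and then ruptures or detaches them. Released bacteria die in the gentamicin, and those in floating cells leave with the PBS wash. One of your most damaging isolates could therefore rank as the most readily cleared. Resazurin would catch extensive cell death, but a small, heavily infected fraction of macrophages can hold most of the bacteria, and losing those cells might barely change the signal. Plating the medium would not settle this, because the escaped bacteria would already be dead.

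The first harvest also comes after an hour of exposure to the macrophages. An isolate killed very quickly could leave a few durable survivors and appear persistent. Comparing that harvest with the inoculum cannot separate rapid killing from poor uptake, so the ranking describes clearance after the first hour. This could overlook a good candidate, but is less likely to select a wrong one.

Escape is thus the error to guard against, so how could I see it? Another bulk measure of cell death would share resazurin's blind spot, and collecting detached cells would miss free bacteria. But escaped bacteria are dead only because gentamicin is present. Removing it briefly would let me count them, provided they do not multiply in the meantime.

I would run your protocol, but wash twice and switch to antibiotic-free medium two hours before the 24- and 48-hour harvests, then plate supernatant and lysate separately. Timed counts of each isolate in macrophage-free supernatant would tell me whether growth requires a shorter window. I would choose the three with the greatest consistent intracellular decline among those releasing only a small fraction of their bacteria, and tell you if fewer than three qualify.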